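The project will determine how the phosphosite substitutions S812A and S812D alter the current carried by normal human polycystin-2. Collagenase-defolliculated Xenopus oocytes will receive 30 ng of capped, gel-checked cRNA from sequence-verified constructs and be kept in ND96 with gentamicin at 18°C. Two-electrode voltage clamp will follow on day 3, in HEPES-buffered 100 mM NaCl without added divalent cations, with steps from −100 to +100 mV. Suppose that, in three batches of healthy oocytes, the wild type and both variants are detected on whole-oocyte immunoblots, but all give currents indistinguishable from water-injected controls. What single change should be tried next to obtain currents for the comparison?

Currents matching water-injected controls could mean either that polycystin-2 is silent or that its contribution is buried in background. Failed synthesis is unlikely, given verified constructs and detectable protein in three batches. But does protein in a whole-oocyte lysate mean that enough channels are working at the surface by day 3? The blot includes internal membranes, where much polycystin-2 resides, and one time point cannot distinguish a silent channel from a current that develops slowly.

Whether waiting helps, and for how long, cannot be reasoned out and has had to be determined experimentally. Wild-type polycystin-2 tends to give nothing detectable at days 3–5, even with extra cRNA, yet can give dose-dependent currents at about day 7. The evidence is limited and the cause of the delay unproven. Waiting also preserves the normal channel, whereas an activating mutant such as F604P risks responding differently to regulation.

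The change should be to extend incubation to seven days with the same constructs, preferably injecting about 90 ng. Because older oocytes can become leaky, water controls should be equally old, and any new current should be checked for suppression by the dominant-negative pore mutant D643K.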